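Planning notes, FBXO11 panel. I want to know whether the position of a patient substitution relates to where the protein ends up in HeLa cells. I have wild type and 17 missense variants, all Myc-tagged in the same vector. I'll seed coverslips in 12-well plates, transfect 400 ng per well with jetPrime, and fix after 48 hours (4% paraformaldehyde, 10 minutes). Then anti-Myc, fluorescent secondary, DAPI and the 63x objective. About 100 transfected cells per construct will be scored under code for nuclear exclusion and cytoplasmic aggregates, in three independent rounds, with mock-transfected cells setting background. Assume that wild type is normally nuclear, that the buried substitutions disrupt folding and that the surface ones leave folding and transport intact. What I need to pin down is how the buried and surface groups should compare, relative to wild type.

The obvious expectation is that the buried variants will mislocalise and the surface variants will look like wild type. A substitution that disrupts folding exposes hydrophobic residues, which favours aggregation and retention in the cytoplasm before nuclear import. A surface variant with intact folding and transport should reach the nucleus as usual.

What could undo this is overexpression, since 48 hours of plasmid expression can make even a normal protein clump in the brightest cells. To explain a difference between groups, though, the buried variants would have to be consistently expressed at higher levels, and to hide one, wild type would have to aggregate in most cells. All constructs share the vector, tag, DNA dose and timing, and misfolded proteins tend, if anything, to accumulate less because they are degraded. Wild type is also scored alongside them, so any clumping from abundance alone is measured as the baseline. Heavy expression may raise the absolute aggregate frequency, but it gives no reason for that frequency to track burial. Coded scoring of about 100 cells in each of three rounds should readily resolve a substantial shift.

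The straightforward prediction holds. The buried group should have a higher percentage of cells with nuclear exclusion and cytoplasmic aggregates than wild type, with the size of the increase varying among variants. The surface group should remain mainly nuclear and sit close to wild type on both scores.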